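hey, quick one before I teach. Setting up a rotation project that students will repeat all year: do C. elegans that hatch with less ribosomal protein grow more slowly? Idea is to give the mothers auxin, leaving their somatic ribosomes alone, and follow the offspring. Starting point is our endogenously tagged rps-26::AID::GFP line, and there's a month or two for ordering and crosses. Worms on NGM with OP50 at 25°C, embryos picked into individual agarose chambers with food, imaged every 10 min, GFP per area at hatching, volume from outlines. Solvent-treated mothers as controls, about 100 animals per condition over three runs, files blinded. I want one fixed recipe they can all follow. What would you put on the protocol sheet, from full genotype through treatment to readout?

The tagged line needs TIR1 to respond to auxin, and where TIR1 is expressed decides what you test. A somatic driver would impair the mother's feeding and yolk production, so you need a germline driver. Which one, though? The loss has to last until hatching, and germline expression alone doesn't guarantee that. The answer comes from a small amount of experimental data on this target and cannot be worked out from promoter patterns: gld-1p::TIR1 leaves hatchling RPS-26 unchanged even at 1 mM auxin, while sun-1p::TIR1, active in the germline and early embryo, gives a modest drop. Why they differ is unsettled, and it may not hold for other proteins.

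So order sun-1p::TIR1, cross it to rps-26::AID::GFP, and make both homozygous. Raise mothers without auxin until L4, then move them to 250 µM IAA or solvent plates for 24 hours at 25°C. Pick 1.5- to 2-fold embryos into individual auxin-free chambers with plenty of food, and image every ten minutes. At hatching, divide background-subtracted GFP by body area and normalize to the solvent group. Take growth as the slope of log volume from 2.5 to 6 hours after hatching, because protein and growth largely recover during L1. Run this once before the students start, checking for a 10–15% fall in hatchling GFP with your planned 100 animals per condition.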